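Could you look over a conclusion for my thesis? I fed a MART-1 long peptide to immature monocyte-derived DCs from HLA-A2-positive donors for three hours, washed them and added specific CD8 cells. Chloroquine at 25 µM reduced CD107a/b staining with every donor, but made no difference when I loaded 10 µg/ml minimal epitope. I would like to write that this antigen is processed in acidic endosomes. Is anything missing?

You are missing a direct measurement of HLA-A2. Chloroquine can reduce it at the surface, and so much minimal epitope may stimulate fully despite the loss. Agreement among donors does not help, since all could share the side effect. How much inhibition it explains is unknown, so test it as follows.

1. Treat DCs exactly as in the assay and stain HLA-A2. Within each donor, subtract background and divide the drug value by the vehicle value.
2. Compare chloroquine with vehicle at a minimal-epitope dose that stimulates only as strongly as your long peptide.
3. If both are preserved, this confound is unlikely. If HLA-A2 falls, state that you cannot distinguish impaired processing from having fewer presenting molecules.
4. Base the route on drugs that leave HLA-A2 and viability intact. Try epoxomicin (0.25 µM), MG132 (10 µM) and a cathepsin S inhibitor (5 µM), starting half an hour before antigen.
5. Repeat everything with 100 ng/ml LPS added alongside antigen. Proteasome dependence can emerge upon TLR4 stimulation, so your thesis should draw a separate conclusion for each state.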